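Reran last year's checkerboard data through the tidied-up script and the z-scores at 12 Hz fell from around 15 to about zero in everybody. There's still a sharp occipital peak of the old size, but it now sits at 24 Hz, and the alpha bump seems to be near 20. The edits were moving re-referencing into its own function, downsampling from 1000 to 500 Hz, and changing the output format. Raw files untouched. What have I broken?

Almost certainly, the data are now at 500 Hz but the frequency axis is still being built for 1000 Hz. That doubles every frequency label, so your 12 Hz response appears at 24 and alpha moves from 10 to 20. The bin you're scoring as 12 Hz is really 6 Hz, where there is only noise. Alpha is the giveaway, since a real shift to the second harmonic wouldn't take it along, and re-referencing can't move frequencies.

Look for a hard-coded 1000, or a sampling rate variable read before the downsampling and never updated. If the spectrum is calculated after saving and reloading, the new output format could also be carrying the old rate in its header, or dropping it so that a default gets used.

To find the spot, take one participant and print the sample count and stored rate after resampling, after reloading and just before the FFT. Samples divided by rate should always equal the true duration. A ten-second epoch should now have 5000 samples, and wherever it seems to last five seconds, you've found the stale value. If all three pass, the error is in the line that builds the axis or picks the bin.

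Fix it by reading the rate from the resampled data at the point of use. In Python, that would be np.fft.rfftfreq(n, 1/fs), with both values current. Don't just score the peak at 24, because other steps may share the mistake. Check filter and notch settings, epoch lengths given in samples, and event markers, whose sample indices also need halving.

Then rerun that participant with downsampling on and off. Both should give a peak at 12 Hz and a z-score close to last year's. If the peak is back but z still differs, compare epoch duration and the noise bins, then the reference. Keep that dataset as a test for future edits, and regenerate anything the tidied script has already saved.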